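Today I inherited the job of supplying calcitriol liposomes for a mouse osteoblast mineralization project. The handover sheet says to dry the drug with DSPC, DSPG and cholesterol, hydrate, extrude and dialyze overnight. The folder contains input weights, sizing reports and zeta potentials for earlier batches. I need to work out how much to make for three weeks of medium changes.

The pairing of calcitriol with DSPC and cholesterol catches my eye. I should expect only about 2% of the drug to remain after this workup, possibly because tightly packed saturated chains exclude it. Budgeting from input weights would underdose the osteoblasts around fiftyfold, and nothing in those sizing or charge reports would warn me.

This project does not need a rigid membrane, so I will use DOPC and budget for 60%. A cationic lipid would not fix the loss. My estimate in µM is 2.4 × µg of drug × fraction kept / final mL. For 50 µg ending in 1 mL, that means 72 µM with DOPC against 2.4 µM with DSPC.

Those fractions are not widely established, so I will run reversed-phase assays of drug and lipid before extrusion and after dialysis, allowing for volume changes. The stock I need is then total medium volume × target concentration / measured concentration. I will reassay during the three weeks and include free drug and lipid-matched blanks.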